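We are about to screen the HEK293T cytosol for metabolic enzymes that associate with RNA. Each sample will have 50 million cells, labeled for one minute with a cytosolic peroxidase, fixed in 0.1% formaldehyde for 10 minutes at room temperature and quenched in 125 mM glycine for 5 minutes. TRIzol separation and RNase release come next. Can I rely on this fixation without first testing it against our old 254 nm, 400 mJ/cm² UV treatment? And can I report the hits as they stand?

Yes, you can rely on the fixation. With your cells, input and doses, formaldehyde gives much more protein on blots than UV does. Known binders still come out only when RNase releases them, and neither actin nor histone H3 is enriched. It works in the cytosol, and you have labeling and fixation in the right order. Returning to UV would cost material without improving those markers, so you need no preliminary comparison.

You can report the hits as candidates for RNA association. Calling an enzyme a direct binder takes another experiment. An enzyme linked only to an RNA-binding partner could conceivably be captured too, and RNase would release it just the same.

For the enzymes you intend to pursue, repeat the capture with your old UV treatment next to an uncrosslinked sample. Recovery that depends on irradiation supports direct contact. Some formaldehyde hits do pass this test, but UV yields so little that a failure leaves the question open. Start the screen as written, and save UV for the shortlist.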